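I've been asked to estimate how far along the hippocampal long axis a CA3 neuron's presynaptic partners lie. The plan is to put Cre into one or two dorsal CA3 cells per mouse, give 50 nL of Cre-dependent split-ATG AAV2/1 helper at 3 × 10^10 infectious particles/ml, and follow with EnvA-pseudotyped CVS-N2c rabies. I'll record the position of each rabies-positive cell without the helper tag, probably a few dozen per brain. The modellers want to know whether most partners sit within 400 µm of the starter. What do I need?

I need mice that get no Cre. With this preparation, rabies labels up to about 20 cells near the injection even when Cre is absent, and they have no clear tag staining. I would enter them as close partners, which would make connections look shorter in range than they are.

First, I'll give a few no-Cre mice the same virus lots and doses. They must survive as long as the experimental mice, because labelling in Cre-injected brains climbs with time after rabies.

Second, I'll map all brains alike, keeping local and distant counts apart. Medial entorhinal cortex stays free of this background, but the far end of the hippocampus needs its own check, and a correction if the controls show cells there. I'll also look for the tag in distant cells of experimental brains, since some AAV serotypes enter axons and could create remote starters.

Third, I'll take the highest local control count and remove it from both the cells within 400 µm and the local total. Suppose 27 of 45 cells are that close and the highest control has 15. Then 60% becomes 12 of 30, or 40%, and "most partners are close" fails. This is a deliberately harsh test, and the 40% has no validated standing as a connectivity estimate for the model. Any brain with 15 local cells or fewer would be indistinguishable from background.

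Why would rabies get in without Cre? Probably the helper leaks enough TVA receptor to admit it, while making too little tag to stain and too little glycoprotein for distant spread. The controls are needed whether or not that explanation is right.

If their counts are negligible beside mine, I'll use the distances as measured. Otherwise, I'll tell the modellers that most partners are close only if that majority survives the subtraction.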